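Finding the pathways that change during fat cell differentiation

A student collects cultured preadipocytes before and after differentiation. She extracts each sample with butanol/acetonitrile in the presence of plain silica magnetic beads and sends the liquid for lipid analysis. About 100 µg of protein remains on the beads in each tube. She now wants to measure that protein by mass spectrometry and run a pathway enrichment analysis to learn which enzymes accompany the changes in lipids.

Most people would first add standard trypsin and leave the tubes on the bench overnight. With protein aggregated on silica by these solvents, that can forfeit a fifth to a quarter of the identifications. Undetected enzymes cannot contribute to enrichment, so the pathway analysis depends on the digestion.

Use heat-stable rapid trypsin instead. Suspend each sample in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Add 10 µg of enzyme and shake at 1,000 rpm for 40 minutes at 60 °C. Collect the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt. Then test enrichment against the background of proteins actually quantified.

A low missed-cleavage rate does not vindicate an overnight digest, because it describes only the peptides that left the beads. The most cleanly cut sample may yield the shortest protein list.

Support for this protocol is narrow. Confirm it on spare cultures, with about four equal-input replicates per digestion, judging identifications, sequence coverage and reproducibility.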